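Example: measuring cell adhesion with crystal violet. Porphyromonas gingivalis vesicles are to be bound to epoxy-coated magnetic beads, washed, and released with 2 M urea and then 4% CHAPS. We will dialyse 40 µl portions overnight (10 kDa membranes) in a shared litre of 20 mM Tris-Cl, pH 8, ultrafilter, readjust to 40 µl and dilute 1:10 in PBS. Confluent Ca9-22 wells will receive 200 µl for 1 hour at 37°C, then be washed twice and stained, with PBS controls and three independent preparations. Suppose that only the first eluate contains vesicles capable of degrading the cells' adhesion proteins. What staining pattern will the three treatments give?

Crystal violet reports the cells remaining after washing, so degradation of adhesion proteins should reduce staining.

Residual eluant could mimic this, particularly CHAPS, which would reach the cells at a damaging 0.4% without dialysis. However, its high critical micelle concentration and small micelles let it clear a 10 kDa membrane readily. Even 95% removal would leave only about 0.02% in the wells, and overnight dialysis of 40 µl should do better. Urea clears faster still. Sharing the bath adds little: each portion contributes roughly 80 µM urea or 0.00016% CHAPS before the tenfold dilution, while vesicles and gingipains stay inside their membranes.

PBS itself can loosen epithelial contacts if it lacks calcium and magnesium. An hour may cause some rounding, but is unlikely to strip a confluent monolayer, and all treatments share that exposure. The remaining 2 mM Tris is negligible.

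Wells given the urea eluate should therefore be pale or patchy, with low absorbance, because cells detach and wash away. Wells given the CHAPS eluate should remain strongly violet, much like the PBS controls. This pattern should recur across the three preparations and reflects the activity of the vesicles in the first eluate.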